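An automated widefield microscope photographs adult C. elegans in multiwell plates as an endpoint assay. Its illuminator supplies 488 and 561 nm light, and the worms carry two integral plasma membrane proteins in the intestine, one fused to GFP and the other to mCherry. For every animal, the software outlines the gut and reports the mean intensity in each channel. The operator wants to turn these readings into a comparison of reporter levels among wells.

Each reading is I = R + A + B, summing reporter, gut autofluorescence and background. Subtracting an empty well removes only B, leaving A, which varies between worms. Briefly immersing worms in chemical-free 95°C water, then cooling, gives I′ = rR + aA + B. At both wavelengths a approaches zero, while membrane anchors generally keep r near one, so I′ − B ≈ R.

Neither factor is well quantified. Estimate a from untagged fixed and live animals, and check r and localization in granule-free regions of tagged ones. Heat rounds the lumen, and the approximation fails for soluble, peripheral membrane, nuclear interior and mitochondrial reporters.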